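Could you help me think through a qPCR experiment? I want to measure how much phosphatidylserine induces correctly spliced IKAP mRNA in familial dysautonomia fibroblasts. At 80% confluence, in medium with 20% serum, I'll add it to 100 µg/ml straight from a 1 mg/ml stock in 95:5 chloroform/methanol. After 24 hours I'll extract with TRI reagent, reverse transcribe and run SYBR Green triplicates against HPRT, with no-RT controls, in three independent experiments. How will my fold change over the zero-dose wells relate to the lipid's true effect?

Reaching 100 µg/ml from a 1 mg/ml stock is a tenfold dilution, so your medium will be 10% solvent, or 9.5% chloroform. Could that affect IKAP mRNA by itself? Chloroform dissolves in water to only about 0.5% by volume, so you are adding nearly twenty times that limit. The excess is denser than medium and will sink onto the monolayer, dissolving membranes and attacking polystyrene within minutes. Neither 20% serum nor evaporation will protect the cells in time.

Expect most of the fibroblasts to die, leaving little RNA and late or undetectable Cts for both genes. HPRT normalisation cannot correct for that, and a matched solvent control would simply die too.

Instead, evaporate the solvent under nitrogen, resuspend the lipid film in sterile buffer or medium, and sonicate it. Prepare the zero-dose control from an equal volume of dried-down solvent, and check viability at 24 hours.

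As planned, any fold change you obtain will reflect solvent injury and tell you nothing about the lipid's true effect.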